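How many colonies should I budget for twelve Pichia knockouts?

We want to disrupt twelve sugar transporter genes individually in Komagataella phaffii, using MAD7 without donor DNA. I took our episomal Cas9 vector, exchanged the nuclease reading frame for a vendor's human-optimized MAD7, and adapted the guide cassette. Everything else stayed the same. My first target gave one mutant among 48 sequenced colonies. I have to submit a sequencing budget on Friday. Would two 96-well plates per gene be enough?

Fix the vector before budgeting from that rate. You have probably inherited an SV40 nuclear localization signal (NLS), which serves Cas9 well but usually gives very little MAD7 editing in K. phaffii. The host's Set7 NLS can make mutants the majority, provided it is paired with a suitable coding sequence.

1. Order full-length MAD7 without its stop codon, followed in frame by the Set7 NLS and a stop. Remove SV40, since the effect of combining signals is unknown.

2. Copy exactly a human-optimized sequence validated with Set7, and tell the vendor not to reoptimize it. Different human optimizations can edit severalfold differently. Failing that, compare several versions or use the developer's E. coli-optimized gene. Do not assume that K. phaffii codons will help, as they can fail entirely with Set7.

3. Express the nuclease and a ribozyme-flanked guide from the bidirectional HTX1 promoter. Use the scaffold the developer designates for E. coli, although this choice matters less.

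4. Run a GUT1 pilot beside an empty vector. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. Low editing should send you back to the NLS and coding sequence as well as the guide. Scarce transformants suggest toxicity. This check matters because the recommendations rest on one locus and one vector system.

5. Test several guides for each transporter and estimate the edited fraction, p. The chance of at least one mutant in n colonies is 1 − (1 − p)^n. For a 95% chance, round n = ln(0.05)/ln(1 − p) upward. That means 149 colonies at p = 0.02, but five at p = 0.5.

Leave money for failed guides, since even a good MAD7 vector misses many targets. If licensing and target sites permit, Cas9 remains the more dependable choice.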